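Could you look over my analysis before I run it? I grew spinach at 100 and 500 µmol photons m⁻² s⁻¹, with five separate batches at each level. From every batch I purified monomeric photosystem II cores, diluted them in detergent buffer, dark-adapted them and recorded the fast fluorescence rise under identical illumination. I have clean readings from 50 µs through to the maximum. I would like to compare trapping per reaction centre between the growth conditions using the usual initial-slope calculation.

The usual calculation suits these samples. Growth light comparisons can go wrong in leaves or intact membranes, where closed centres hand excitation to open neighbours. That flattens the early rise and lowers apparent trapping by an amount that can differ between treatments. You measured monomeric cores dispersed in dilute detergent solution, so each centre has no neighbour to pass energy to. The assumption of independent units holds, however the spinach was grown, and no connectivity correction is called for.

Read F50 at 50 µs, F300 at 300 µs, FJ at 2 ms and the maximum Fm. Then work out the following for every recording:

- VJ = (FJ − F50)/(Fm − F50)
- M0 = 4(F300 − F50)/(Fm − F50)
- TR/RC = M0/VJ

Average any repeat recordings within a batch, and compare the two sets of five batch values, giving the difference and its confidence interval. Confirm that sample concentration and temperature were matched. Describe the outcome as trapping by isolated cores, since purification removes the outer antenna that serves them in the leaf.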